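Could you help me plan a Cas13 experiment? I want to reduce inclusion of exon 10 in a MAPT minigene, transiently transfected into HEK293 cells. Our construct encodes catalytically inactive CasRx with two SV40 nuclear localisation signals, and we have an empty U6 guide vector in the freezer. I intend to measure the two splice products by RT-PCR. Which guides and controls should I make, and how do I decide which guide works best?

Use the U6 vector you already have. Guide expression becomes a concern when Cas13 has to act in the cytosol, for example to block translation or protect a miRNA site. In that setting, U6 guides underperform those from a modified U1 cassette. Your CasRx has nuclear localisation signals and will act on pre-mRNA, and U6 guides for CasRx accumulate in the nucleus too. Everything is where you need it.

1. Design spacers of 23 nucleotides, antisense to the pre-mRNA. Cover the exon 10 splice acceptor, the splice donor and one or two positions within the exon, favouring known splicing enhancers. Check that they do not match other transcripts.
2. Insert each spacer downstream of the CasRx direct repeat in your vector, and confirm the clones by sequencing. Steer clear of stretches of four Ts, since polymerase III may stop there.
3. Prepare a non-targeting guide in that backbone as your baseline. Include a well with the minigene alone to see whether the Cas13 components themselves disturb splicing.
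4. Cotransfect minigene, inactive CasRx and guide, holding total DNA constant. Test the guides singly and as a pool, and repeat on three separate days.
5. Harvest RNA about two days later, remove plasmid DNA with DNase, and make cDNA. Include a control without reverse transcriptase.
6. Amplify across exon 10, with one primer specific to the minigene. Use few enough cycles to avoid the plateau.
7. Quantify the two products in molar terms, dividing band intensity by length if you use an intercalating stain. Percent inclusion is 100 × included / (included + skipped).

Subtract each guide's percent inclusion from that of the non-targeting control, and sequence the shorter product to confirm the junction. Choose the guide or pool with the largest reproducible drop, and carry on expressing it from U6.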